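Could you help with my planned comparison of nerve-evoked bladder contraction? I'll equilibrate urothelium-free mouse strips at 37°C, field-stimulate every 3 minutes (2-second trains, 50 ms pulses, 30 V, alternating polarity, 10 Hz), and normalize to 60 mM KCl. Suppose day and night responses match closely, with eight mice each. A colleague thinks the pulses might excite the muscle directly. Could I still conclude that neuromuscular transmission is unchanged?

Let's start with why field stimulation counts as nerve-evoked. It relies on axons reaching threshold with very brief pulses, typically about 0.1 to 0.5 ms, while smooth muscle, whose membrane charges over tens of milliseconds or longer, barely responds. Mouse detrusor has that separation, but we only benefit from it if we keep the pulses short.

At 50 ms, we're a hundred or more times longer, in the range used deliberately to stimulate smooth muscle directly. At 10 Hz, the current is on for half of each train. Alternating polarity limits electrode polarization but doesn't restore selectivity. The exact direct contribution at 30 V depends on electrode geometry, but we should expect it to be substantial, and possibly dominant.

Now suppose transmitter release falls at night. The nerves still fire, but the current also activates the muscle and can make up the missing force, so our groups could match despite a real difference. Normalizing to KCl won't reveal this, because we'd partly be dividing one response to direct depolarization by another.

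So your colleague is right, and we could conclude only that electrically evoked force relative to KCl is similar. To test transmission, we should shorten the pulses to about 0.2 to 0.5 ms, choose a voltage at which 1 µM tetrodotoxin essentially abolishes contraction, and compare day and night frequency-response curves. Applying tetrodotoxin at the original settings would show how much contraction persists without nerve impulses.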